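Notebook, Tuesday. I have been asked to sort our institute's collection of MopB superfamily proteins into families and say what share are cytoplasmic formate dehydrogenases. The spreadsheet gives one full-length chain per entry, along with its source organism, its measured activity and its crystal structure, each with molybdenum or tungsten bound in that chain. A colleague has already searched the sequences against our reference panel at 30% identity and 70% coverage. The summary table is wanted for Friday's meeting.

The usual approach is to give each sequence the family of its best match and count the labels. Its weakness is that similarity scores hardly notice a missing metal ligand. Among uncharacterized genes, the complex I subunit NuoG can therefore pass as cytoplasmic formate dehydrogenase, and FhcB as FwdB, even with those cofactor-less families in the panel. If these were hits from genomes, I would need to align every candidate for those two enzymes and confirm the ligating cysteine or selenocysteine before counting.

Could such a relative be in this collection? Every entry has a structure with molybdenum or tungsten bound in the very chain I am classifying. NuoG and FhcB do not carry that cofactor, so neither can be among my queries. Screening a ligand column would tell me nothing that the structures have not already settled. Best-match assignment will do, and I will proceed as usual.

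First, I will confirm that the search output covers the whole spreadsheet and merge duplicate entries, so that a protein crystallized twice counts once.

Second, I will take the highest-scoring reference that passes both cutoffs and assign its family. Anything without a qualifying match will be listed as unassigned.

Third, I will put the recorded activity beside each label. Those assays are the evidence for what each enzyme does, and they are already in hand.

Fourth, I will divide the number of cytoplasmic formate dehydrogenases by the number of distinct proteins, repeat that for the other families, and rank them.

Finally, I will write a caption giving the reference panel and thresholds. It will say that the percentages describe our collection, which reflects what people here chose to purify. The existing search is all I need, so I can make the table this afternoon.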